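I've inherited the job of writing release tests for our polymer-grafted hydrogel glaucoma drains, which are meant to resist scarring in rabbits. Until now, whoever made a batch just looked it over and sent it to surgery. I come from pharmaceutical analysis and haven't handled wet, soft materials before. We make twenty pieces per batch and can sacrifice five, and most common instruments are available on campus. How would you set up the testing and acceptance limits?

I'd build a short specification around graft presence, roughness, flow, cleanliness and dimensions, testing after sterilisation. The main adjustment from pharmaceuticals is that hydration changes every measurement, so equilibrate overnight in PBS and measure submerged at a fixed temperature.

Inspect all twenty aseptically under a stereomicroscope, ideally through their final vials. Reject tears, particles, delamination or blocked lumens, and start with dimensional limits of ±10%.

Use three sacrificial pieces for roughness, flow, then chemistry. Measure wet RMS roughness by optical profilometry beside ungrafted material at identical settings, provisionally requiring no increase beyond measurement scatter. An overgrown graft can roughen a hydrogel and provoke more scarring than no coating, even while wetting perfectly. That link is uncertain for your polymer and the eye, so check the limit against your rabbit outcomes.

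Perfuse degassed PBS at 2 to 3 µL/min and 37 °C, subtracting the tubing's pressure drop, and require resistance within 20% of design. If the pressure is too small to measure, use a fixed head and weigh the outflow. Follow with a bend and suture check. Then rinse in water, blot consistently, weigh and dry for water content, allowing ±3 percentage points. Confirm the graft on each by ATR-FTIR against ungrafted material, or XPS if the layer is too thin. Dry contact angles are unreliable on hydrogels.

Extract the fourth piece for endotoxin by LAL, with spike recovery of 50 to 200%. I'd provisionally use 0.2 EU per device, checking the ophthalmic guidance for your placement. This matters most, because endotoxin survives autoclaving and can cause the scarring you're studying. Use the fifth for a 14 day sterility test, recognising that one piece only detects gross failure, so assurance comes from validated sterilisation.

Measure residual monomer by HPLC in the storage fluid, with limits based on its toxicity, and confirm once by exhaustive extraction that this represents the device. On dedicated qualification batches, and after process changes, test cytotoxicity (at least 70% viability under ISO 10993-5), shelf life, coating uniformity and fibrinogen adsorption (aiming for an 80% reduction, though this won't reliably predict scarring).

Enforce the safety limits immediately, but treat the others as provisional until you have five to ten batches. Practise on rejects, include a deliberately ungrafted piece to prove the tests can fail, and record which batch each rabbit receives.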